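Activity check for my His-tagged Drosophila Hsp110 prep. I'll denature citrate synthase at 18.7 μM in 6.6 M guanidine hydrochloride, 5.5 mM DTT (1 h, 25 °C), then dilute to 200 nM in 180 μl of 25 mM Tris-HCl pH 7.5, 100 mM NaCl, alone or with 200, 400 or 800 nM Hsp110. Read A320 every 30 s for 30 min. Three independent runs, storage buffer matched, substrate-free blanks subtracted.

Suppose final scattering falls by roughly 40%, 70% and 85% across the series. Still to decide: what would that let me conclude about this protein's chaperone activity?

Let's imagine we called this prep active and were wrong, although the blanks and buffer matching looked fine. What could they have missed?

One candidate is that any added protein would have done the same. Taking Hsp110 as roughly 90 kDa, we are adding about 0.02 to 0.07 mg/mL. Crowding needs tens of mg/mL and generally favours aggregation, so we can drop that. Incidental binding is more credible, since sticky proteins such as albumin can give some protection. But we would need 40% suppression at one molecule per client and 85% at four, and ordinary folded proteins seldom manage that. Capturing unfolded chains so efficiently is what we mean by holdase activity.

Another candidate is a chaperone that co-purified, such as DnaK if we expressed in bacteria. At 5% contamination, our lowest dose would supply only about one molecule per twenty clients. With no ATP to drive recycling, that is far too little to explain the effect.

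Finally, lower scattering could mean smaller aggregates rather than fully dispersed client. That stops us reading 85% less signal as exactly 85% of the protein rescued, but it still means aggregate growth was restrained.

So we can conclude that the prep has dose-dependent, ATP-independent holdase activity, suppressing citrate synthase aggregation at near-stoichiometric ratios, and it passes the activity check. An equal mass of a non-chaperone protein would document specificity, though it is unlikely to change that reading. Refolding and nucleotide exchange on Hsp70 would need their own assays.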